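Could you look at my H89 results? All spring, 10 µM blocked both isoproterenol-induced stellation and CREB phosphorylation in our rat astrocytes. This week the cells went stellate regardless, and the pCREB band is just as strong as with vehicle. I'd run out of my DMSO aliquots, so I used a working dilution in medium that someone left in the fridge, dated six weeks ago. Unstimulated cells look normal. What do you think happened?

My best bet is that the old working dilution no longer contains enough active H89. It keeps well frozen in DMSO, but over six weeks in medium it can precipitate, stick to plastic or degrade, and you can't be sure what concentration went into the tube. Losing both readouts just when you changed solutions points strongly that way.

Make a fresh 10 mM stock in DMSO and freeze single-use aliquots at −20 °C, protected from light. Dilute it 1:1000 into warm medium on the day, pretreat for 30 to 60 minutes, and keep it present during stimulation. Check the molecular weight on the vial, since H89 usually comes as the dihydrochloride.

One small experiment should settle it. Run 0.1% DMSO and fresh H89, each with and without isoproterenol, and include the fridge solution if you want direct confirmation. Collect lysates at 10 to 15 minutes for pCREB and total CREB, and score stellation in parallel wells at your usual time. The morphology will give you an answer that afternoon.

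If fresh H89 also fails, check whether the protocol shifted. A shorter pretreatment or a medium change that removes the inhibitor could weaken the block, as could a stronger isoproterenol stock. After that, try astrocytes matching the spring cultures in age and serum lot. I wouldn't raise the H89 concentration, because it also inhibits ROCK, which can itself make astrocytes stellate.

Record this week's run as having used an unverified inhibitor solution, and repeat it. It gives you no reason to doubt your spring results.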